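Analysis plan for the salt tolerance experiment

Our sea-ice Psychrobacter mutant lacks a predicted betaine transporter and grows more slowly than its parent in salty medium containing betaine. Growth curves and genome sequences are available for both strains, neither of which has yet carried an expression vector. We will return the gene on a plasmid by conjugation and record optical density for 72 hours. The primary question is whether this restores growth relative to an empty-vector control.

Conjugation yields usable colonies only when recipients maintain the plasmid, and broad-host-range pBBR1MCS-2 may fail to replicate in Psychrobacter. We will therefore default to a derivative carrying a native Psychrobacter plasmid's replication module. Because laboratories report conflicting outcomes, including successful complementation with the plain vector, we will first test both empty in our mutant. We will calculate transconjugants per recipient and interpret shuttle-only colonies as evidence of a replication barrier. Transporter cloning will begin once we have recovered intact plasmid and checked the fraction remaining resistant after 72 hours without selection.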